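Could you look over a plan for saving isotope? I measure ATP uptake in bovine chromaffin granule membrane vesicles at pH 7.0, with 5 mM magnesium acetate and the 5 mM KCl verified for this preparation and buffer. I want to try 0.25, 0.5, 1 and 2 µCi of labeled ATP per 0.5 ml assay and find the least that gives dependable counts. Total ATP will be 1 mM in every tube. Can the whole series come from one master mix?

Yes, use one master mix with your usual 5 mM KCl.

A shared buffer causes trouble in these vesicles when ATP concentration changes substantially at fixed total magnesium. The chloride level giving the most uptake climbs from around 5 mM at 1 mM ATP to around 20 mM at 8 mM, so such a series mixes substrate dependence with a moving optimum. Your tubes all contain 1 mM total ATP. Only the labeled fraction differs, which leaves both ATP and free magnesium essentially constant and gives the optimum no reason to move.

1. Prepare your normal pH 7.0 mix to give 5 mM KCl and 5 mM magnesium acetate. Include 0.5 mM creatine phosphate and 10 units of creatine kinase per assay. As always, leave out phosphoenolpyruvate, sulfate and phosphate, which inhibit uptake.
2. Make four ATP solutions, each delivering 1 mM final ATP with one of your tracer amounts. Count an aliquot of each to obtain its specific activity, remembering that an assay holds 500 nmol of ATP.
3. For each solution, set up three reactions and three blanks containing 1 µM concanamycin B. Every tracer amount needs its own blanks because background on the filter grows with added label.
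4. Use the same vesicle protein, temperature and incubation time throughout, then filter, wash and count as you normally do.
5. Subtract the blanks and divide by counts per nmol. Net counts should scale with tracer, while calculated uptake in nmol should agree across the series within error.
6. Compare the replicate scatter at each tracer amount with the smallest difference your later experiments must resolve.

Adopt the lowest amount of label that meets that precision, and carry on with your existing buffer.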